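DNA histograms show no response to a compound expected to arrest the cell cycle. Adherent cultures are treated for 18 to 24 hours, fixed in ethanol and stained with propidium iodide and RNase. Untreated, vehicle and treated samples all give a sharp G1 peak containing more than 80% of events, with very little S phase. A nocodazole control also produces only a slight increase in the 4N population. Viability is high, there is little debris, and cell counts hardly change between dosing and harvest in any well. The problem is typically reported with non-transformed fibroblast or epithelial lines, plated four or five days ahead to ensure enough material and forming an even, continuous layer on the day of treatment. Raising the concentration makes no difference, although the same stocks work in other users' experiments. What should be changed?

Plate the cells more sparsely and treat them while they are still growing. These cultures are almost certainly contact inhibited, and cells resting in G0/G1 never reach the stage at which the compound or nocodazole would stop them.

Seed from a subconfluent stock about 24 hours before dosing, aiming for 30 to 40% confluence at treatment and under 80% at harvest. Around 5,000 to 10,000 cells per cm² is a reasonable start. For more material, use larger dishes or pool several. If the stock has been confluent for days, give it a passage to recover.

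Before repeating the dose series, run just vehicle and nocodazole, at about 100 ng/mL for 18 to 24 hours. Vehicle counts should rise, and nocodazole should produce a large 4N population. Collect the medium and washes too, because mitotic cells detach easily. Then retest the compound at its original concentration.

If sparse cultures still do not cycle, give a one-hour pulse of 10 µM EdU after a day in fresh complete medium. Little labelling suggests senescence, especially with large, flat cells, or inadequate serum or growth factors. Thaw an earlier passage and check the supplements.

If the expected arrest is in G1, also add nocodazole several hours after the compound. Arrested cells will stay at 2N while controls accumulate at 4N.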